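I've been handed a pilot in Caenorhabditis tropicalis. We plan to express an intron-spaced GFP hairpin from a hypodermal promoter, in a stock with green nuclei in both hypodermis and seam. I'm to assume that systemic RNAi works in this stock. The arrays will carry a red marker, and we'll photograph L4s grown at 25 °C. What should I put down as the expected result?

The hairpin will be made in one cell type, and I'm being asked to predict for two. It's tempting to go straight from "can spread" to "will spread", but a connection between cells gives me no measure of what passes through it.

If I predict that the seam will go dark along with the hypodermis, I may be far too generous about its knockdown. Someone seeing a row of bright seam nuclei could then discard a perfectly good line as a failure.

In C. elegans, a dpy-7syn1 hairpin can give just that picture: strongly silenced hypodermis beside an apparently unaffected seam, with transport intact. There's no known explanation, and other labs get spread from other tissues. In a different species I can only write "hypodermis dim, seam possibly spared, to be tested".

I'll ask for dpy-7syn1, since native dpy-7 is faintly active in dividing C. elegans seam cells, and confirm where it's expressed in our species. Then I'll set one exposure per tissue on non-red siblings, hold those fixed, and score each carrier's two tissues separately as absent, reduced or unchanged.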